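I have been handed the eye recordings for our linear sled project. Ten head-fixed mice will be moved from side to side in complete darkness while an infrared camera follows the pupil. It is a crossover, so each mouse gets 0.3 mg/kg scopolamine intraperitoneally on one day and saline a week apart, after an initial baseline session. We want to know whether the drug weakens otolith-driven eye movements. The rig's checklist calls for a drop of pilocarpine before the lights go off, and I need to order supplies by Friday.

Above all, I need to add brimonidine 0.2%/timolol 0.5% drops to the pilocarpine, and use both in every session.

Pilocarpine constricts the pupil through the sphincter's muscarinic receptors, which are exactly what I will be blocking. If I follow the checklist, I can expect trackable pupils on saline days and oversized ones on drug days. More pilocarpine, or carbachol, would face the same block with more risk of systemic effects. The dilator is adrenergic, though, and brimonidine weakens its pull by reducing noradrenaline release. I will order the mixture, sold as Combigan, for baseline and saline days too, or I will be unable to separate the drops' effects from scopolamine's.

I will pilot in scopolamine-treated mice in darkness. My unvalidated starting schedule is 1–2 μL of brimonidine/timolol on the recorded eye at injection, then 1–2 μL of 1–2% pilocarpine five minutes later, wicking away the excess each time. The sled starts about 15 minutes after the second drop and stops within 90 minutes of injection. I will keep the smallest dose that holds tracking to the end.

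Could the drops themselves shrink the response? Absorbed brimonidine can sedate, and timolol can slow the heart. I will watch alertness and temperature, and compare the combination with pilocarpine alone after saline.

Identical drops may still leave unequal pupils, so I will log diameter and correct the calibration for it. Responses can also slip on retesting, so I will balance treatment order and run each stimulus at a fixed time after injection. If tracking is clean, a small response under scopolamine may well be real.

The advantage over pilocarpine alone rests on reported experience rather than comparative pupil measurements. My pilot should therefore include diameters under scopolamine with and without the extra drop.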